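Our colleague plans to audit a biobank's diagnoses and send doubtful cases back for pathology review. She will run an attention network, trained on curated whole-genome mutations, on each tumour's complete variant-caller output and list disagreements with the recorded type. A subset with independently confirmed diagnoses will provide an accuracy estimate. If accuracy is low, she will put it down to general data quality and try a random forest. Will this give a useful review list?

Build the list from fully filtered calls, and investigate any collapse for one dominant artefact before blaming general quality. Classifiers trained on curated mutations lose substantial accuracy on unfiltered calls, so the present plan risks sending many correct diagnoses for review. Random forests degrade too.

The loss can have a narrow source. For one attention network on one whole-genome pipeline, false thymine-to-guanine substitutions in guanine repeats cause most of it. Removing them alone closes about four-fifths of the gap, with all other failed calls still present. The biobank may have a different culprit or none, which she can establish as follows.

1. Fix the model and use the same confirmed tumours throughout, so that only the calls change.
2. Measure accuracy on unfiltered calls, U, and on fully filtered calls, F.
3. If F is well above U, tabulate the unfiltered calls by substitution and surrounding context. Choose the class most inflated relative to the training data.
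4. Delete only that class's failed calls from the unfiltered files. Leave every other failed call in, because the aim is to isolate one contribution. Measure the resulting accuracy, R.
5. Calculate the share of the gap closed as (R − U) / (F − U). If it is most of the gap, make sure the pipeline always excludes those calls. This identifies a dominant class without explaining why it is so harmful.
6. If little is recovered, try other classes. If no single removal helps, rely on broad filtering, which needs no culprit.
7. If F is also poor, examine artefacts that survive the filters, mutation burden and cohort differences before questioning any diagnosis.

Even a successful single removal can fall about five percentage points short of full filtering. She should therefore apply every filter across the biobank and refer the disagreements from that run.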